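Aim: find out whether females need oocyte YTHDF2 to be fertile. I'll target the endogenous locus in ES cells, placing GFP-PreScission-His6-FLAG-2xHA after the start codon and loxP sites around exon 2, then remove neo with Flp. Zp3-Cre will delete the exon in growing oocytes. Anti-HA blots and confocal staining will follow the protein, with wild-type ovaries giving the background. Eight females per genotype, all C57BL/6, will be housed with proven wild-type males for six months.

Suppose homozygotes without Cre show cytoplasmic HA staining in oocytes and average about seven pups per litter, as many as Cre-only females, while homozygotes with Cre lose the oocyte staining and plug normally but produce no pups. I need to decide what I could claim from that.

Let's start with what a conditional knockout relies on: the allele must work before Cre acts, and the protein must disappear afterwards. Ordinarily a floxed allele makes an unaltered protein, but ours adds roughly 30 kDa of tag, which could disturb folding or binding partners. To explain sterility, though, that damage would have to show without Cre. Our homozygotes have only tagged YTHDF2 and produce about seven pups per litter, matching females with the untagged protein. Any tag defect is therefore too small to matter here, and those fertile Cre-only females also clear Cre itself.

Now we ask whether oocytes suit the method. In dividing cells, leftover protein is diluted after deletion, whereas oocytes do not divide as they grow, and they stockpile RNA and protein. But Zp3-Cre acts early in growth, before most of that stock is made, and we see the HA staining disappear. Any remnant would tend to hide a requirement, and we have complete infertility. Those maternal stores also supply the early embryo, so the failure could come after fertilization. With wild-type fathers, every embryo inherits an intact allele, which evidently cannot rescue it.

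So we can claim that oocyte-expressed YTHDF2 is required for female fertility in C57BL/6 mice, and that the tagged protein is cytoplasmic and supports normal litter sizes. Normal plugging shows that the females mate. We cannot yet name the failing step or RNA mechanism, or say anything about primordial oocytes. To locate the failure, we would next examine ovulation, meiotic maturation, fertilization and early cleavage.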